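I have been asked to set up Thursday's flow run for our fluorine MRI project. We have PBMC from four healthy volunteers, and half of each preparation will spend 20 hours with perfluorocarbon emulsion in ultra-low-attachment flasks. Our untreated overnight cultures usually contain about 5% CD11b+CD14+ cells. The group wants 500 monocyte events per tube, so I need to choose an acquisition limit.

These counts come from cells that leave the flask and still display CD14, and labeling may compromise either step. I should expect only 5–12% of the untreated monocyte frequency, even with scraping and good viability. The obvious 10,000 live events would therefore give me just 25–60 monocytes. Using a cautious factor of 0.05, I need 500 / (0.05 × 0.05), or 200,000 live events. That factor rests on little evidence, so I will check it in each volunteer's paired cultures and record absolute monocyte recovery separately from viability.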